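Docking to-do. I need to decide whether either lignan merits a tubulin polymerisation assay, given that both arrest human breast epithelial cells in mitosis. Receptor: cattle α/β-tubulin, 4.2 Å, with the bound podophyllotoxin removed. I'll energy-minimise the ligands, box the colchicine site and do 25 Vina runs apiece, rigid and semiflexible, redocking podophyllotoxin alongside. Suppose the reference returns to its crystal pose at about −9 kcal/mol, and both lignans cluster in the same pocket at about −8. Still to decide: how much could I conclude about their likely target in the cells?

Your receptor is bovine and your cells are human, so a changed pocket residue could in principle mislead you. However, mammalian tubulins are extremely conserved, and the colchicine site is essentially the same in corresponding cattle and human isotypes. Differences between isotypes, such as βIII, may shift affinity somewhat, but species is very unlikely to turn a binder into a non-binder.

The precision of the docking matters more. At 4.2 Å, side-chain positions are approximate, and the pocket is already shaped around podophyllotoxin, which favours both its redocking and the fit of related lignans. Vina's errors are roughly 2 kcal/mol or more, so −8 versus −9 cannot rank affinities, and plenty of non-binders of this size would score similarly. Because you box only that site, clustering there shows a reproducible fit without showing a preference over other sites or proteins. These limits rule out a firm target assignment, but they matter little when you are only choosing a follow-up assay.

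You could conclude that both lignans plausibly fit the colchicine site and that, together with the mitotic arrest, this makes tubulin the leading candidate target. The arrest carries most of that weight, and the docking adds a possible binding mode. Both merit the polymerisation assay, run as a concentration series with podophyllotoxin and vehicle controls. Inhibition would show direct action on tubulin, colchicine competition would then test the site, and spindle staining at arresting concentrations would connect that action to your cells.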